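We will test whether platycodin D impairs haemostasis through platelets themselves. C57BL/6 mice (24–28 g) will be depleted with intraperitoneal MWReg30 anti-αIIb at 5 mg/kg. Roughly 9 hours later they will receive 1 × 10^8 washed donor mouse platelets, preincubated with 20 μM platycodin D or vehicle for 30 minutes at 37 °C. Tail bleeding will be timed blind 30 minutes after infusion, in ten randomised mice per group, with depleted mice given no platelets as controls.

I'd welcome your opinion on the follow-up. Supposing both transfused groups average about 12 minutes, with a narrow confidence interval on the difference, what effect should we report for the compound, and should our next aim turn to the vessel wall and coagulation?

Let's start with what the comparison assumes. Both groups get the same antibody, so we might expect its effect to cancel. That works only if donor platelets survive and function well enough for the compound to have something to impair.

We are giving roughly 125 µg of antibody per mouse, or about 5 × 10^14 molecules. The mouse's own platelets, roughly 2 × 10^9 with up to 10^5 αIIb copies each, offer about 2 × 10^14 sites. Even allowing for megakaryocytes and tissue distribution, we should expect plenty left over, and IgG persists for days. Coating our 10^8 donor platelets would take only a couple of micrograms. At nine hours, then, we are infusing them into a mouse still able to opsonise and clear them, while MWReg30 can also impair αIIbβ3 function on the survivors. Thirty minutes allows substantial loss.

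We also have little margin, because the transfusion supplies only about 5% of the normal platelet mass even with perfect recovery. Twelve minutes is far longer than the few minutes typical of healthy mice. Most likely neither group has been rescued, and the narrow interval reflects two groups sharing the same severe defect, perhaps also the same assay cutoff. Our no-platelet controls are the check, and I expect them to bleed about as long.

So we should report no detectable difference in this model, with the compound's platelet effect undetermined, and we should not turn to the vessel wall or coagulation on this evidence. We should first count labelled donor platelets at the time of tail cutting and establish that vehicle-treated platelets clearly shorten bleeding. The cleanest repair is depletion that spares donor cells, such as anti-human IL-4Rα in hIL-4Rα/GPIbα transgenic recipients, with a larger transfusion. Meanwhile, aggregometry on the treated washed platelets can test for a direct effect.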